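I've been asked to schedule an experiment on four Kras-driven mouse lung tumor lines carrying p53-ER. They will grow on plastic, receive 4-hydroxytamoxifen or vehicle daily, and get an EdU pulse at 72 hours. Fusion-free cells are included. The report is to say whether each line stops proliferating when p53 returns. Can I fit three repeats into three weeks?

The drug might slow growth by itself, but the fusion-free cells will reveal that. What makes me pause is the stripped-down setting, since a response that needs something more can go unseen. Losing the export protein SEC23A, for example, barely shows until cells have plenty of cargo to ship.

Would I need extra days for gels? Only if my endpoint were one that plastic hides. Apoptosis can be, appearing after p53 restoration in Matrigel but not in monolayers. Labs differ there, so anyone asking about killing should check both formats. But I am asking only about arrest, which shows in both.

Monolayers are adequate, then, and three weeks will do. Each week I'll seed on Monday, start treatment on Tuesday, and pulse and fix on Friday. I'll compare each line's EdU-positive fraction with its vehicle control and report whether it arrests.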